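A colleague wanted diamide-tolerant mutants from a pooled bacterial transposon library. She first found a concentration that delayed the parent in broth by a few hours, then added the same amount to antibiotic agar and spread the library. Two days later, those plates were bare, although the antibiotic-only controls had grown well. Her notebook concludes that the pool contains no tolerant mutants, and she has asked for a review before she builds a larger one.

Titrate diamide on the agar itself, starting around one tenth of the broth concentration. Pour fresh plates at 0, 2.5, 5, 10, 15 and 20 percent of that concentration, and keep the screen's pretreatment, antibiotic and inoculum. Take the dose that leaves discrete colonies and no satellites at 40 hours. A twofold error either way can spoil the selection. The tenfold gap is only a starting estimate from limited evidence, and this series will check it for her strain.

Her bare plates do not justify a new library. A broth culture probably recovers because its many cells jointly consume the diamide, whereas diffusion keeps replenishing it around an isolated cell. Even a tolerant mutant may therefore fail to form a colony at a fifth of the broth dose. Leaving the old plates in longer would risk picking spontaneous mutants.

She should rescreen the existing pool, retest every pick against the parent in broth at the original concentration, and confirm the best with clean deletions.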